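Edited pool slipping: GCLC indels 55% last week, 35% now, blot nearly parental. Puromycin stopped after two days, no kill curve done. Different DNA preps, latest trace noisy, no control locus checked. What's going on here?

Most likely, unedited cells survived the short selection and are outgrowing the knockouts, which are at a disadvantage without glutathione synthesis. The noisy trace makes the size of the drop uncertain, but the blot agrees that most cells still have GCLC. Freeze some pool now, then work through these in order.

1. Selection was probably incomplete. Run a kill curve on parental cells, roughly 0.5 to 10 µg/mL, and use the lowest dose that kills everything in three days. If the vector is integrated, reselect alongside a parental control. If delivery was transient, the resistance is gone, so you'll need to clone or edit again.
2. Knockouts may be dying or growing slowly. Add fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol now, refresh every two to three days, and avoid sparse plating. GCLC-null pancreatic cancer cells can die largely by apoptosis, so ferrostatin may not suffice, and glutathione ethyl ester may not refill their glutathione. This may not hold in every line, so check yours as below.
3. The measurement may be off, since noisy traces distort ICE and TIDE estimates. Extract both time points, if you have pellets, and parental cells the same way. Sequence a clean, single PCR band in both directions, with primers about 200 to 300 bases from the cut. Use amplicon sequencing if the fit stays poor.
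4. Some edits may preserve protein. Check the frameshift fraction, since in-frame alleles can become enriched. Even a true 35% indel rate can give a nearly parental blot.

The quickest check is the resequencing. A trace that is noisy before the cut site indicates a technical problem, whereas mixed peaks starting at the cut are expected. Meanwhile, split the pool into plain medium, the combination and 1 µM ferrostatin-1, and genotype after a week to see which best retains frameshifts. Wild-type neighbors partly support knockouts, so confirm by colony formation once you have clones.

If you need a stable knockout, I'd start single-cell cloning now from the earliest stock, with both supplements present throughout, since glutathione alone can sustain brief growth without supporting colonies. Keep small, late colonies, and confirm by sequencing, blot and glutathione assay, which should stay low even in this medium. For any fresh edit, use two independent guides plus a neutral control such as AAVS1, whose indels should hold steady.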